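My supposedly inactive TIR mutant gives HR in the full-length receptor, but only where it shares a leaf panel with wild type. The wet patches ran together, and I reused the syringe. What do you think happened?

Almost certainly, wild-type Agrobacterium got into your mutant patch. Merged patches and a shared syringe can each carry over enough to trigger HR, and the mutant staying green elsewhere suggests it really is inactive. I'd exclude those panels.

Repeat with a fresh syringe for each construct, changing or wiping gloves between them, since the finger backing the leaf transfers bacteria too. Put mutant and wild type on opposite sides of the midrib, keep the patches small with at least a centimetre of dry tissue between any neighbours, and blot off drips. Infiltrate wild type last and outline each wet patch straight away, so you can see later whether death follows an overlap.

Use about six leaves across three plants, with an empty-vector patch on each and the mutant alone on a few extra leaves. Keep the ODs and any effector as before. If the mutant stays green through day five while wild type dies, you have your answer. Just confirm by blot at about two days that it accumulates before calling it inactive.

If it still dies in clean, separated patches, restreak from a single colony and sequence the plasmid, in case the reused syringe also contaminated your suspension or the stock is mixed. Only if a verified clone kills by itself would I suspect residual activity, and then I'd compare it with wild type in a dilution series.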